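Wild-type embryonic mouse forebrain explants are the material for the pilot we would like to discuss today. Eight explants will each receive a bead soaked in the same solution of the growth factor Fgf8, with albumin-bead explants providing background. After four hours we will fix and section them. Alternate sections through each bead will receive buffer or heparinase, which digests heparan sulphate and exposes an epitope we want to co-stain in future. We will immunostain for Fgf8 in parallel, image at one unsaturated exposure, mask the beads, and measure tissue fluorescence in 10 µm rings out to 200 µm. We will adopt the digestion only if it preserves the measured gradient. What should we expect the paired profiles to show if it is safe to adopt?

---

Fgf8 binds heparan sulphate, so digesting those chains in living tissue could release it and reshape the gradient. Your digestion comes after fixation, when transport has stopped and the protein should largely be immobilized among its neighbours. Any poorly fixed fraction could still wash out, while removing the chains could also improve antibody access and brighten the signal. Either effect would separate the digested profile from its buffer partner, which is exactly what your pilot measures.

Differences in bead loading or tissue geometry could obscure such a separation. However, alternate sections share one bead and one explant, so loading cancels within each pair. Sections cut away from the bead's centre distort radial distance slightly, but alternation spreads this across both treatments. Your eight explants provide eight independent comparisons, and their spread will show how closely the treatments agree.

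The bead itself could lose Fgf8 during digestion or be bright enough to dominate the measurement. Masking removes it from the tissue values, and parallel staining at one unsaturated exposure keeps intensities comparable. Even a uniform loss, which would leave the curve's shape intact, will therefore show as reduced height.

Endogenous forebrain Fgf8 and autofluorescence could lift the outer rings and resemble a long tail. Your albumin-bead explants show how much signal exists without added Fgf8, so you can tell agreement between two real gradients from agreement between two backgrounds.

If digestion is safe to adopt, the paired profiles should overlap, with the same height beside the bead, the same decline with distance and the same reach above background. Differences within explants should scatter closely around zero, with no consistent trend across the rings. Whether they will overlap is for the pilot to settle, but I am confident it is a sound test, and you should run it as described.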